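Read hastily, everything that an unlabelled antibody fragment displaces looks like receptor binding. Yet if the labelled fragment bears a cell-penetrating peptide, some signal can vanish even from cells thought to have no receptor, possibly because the fragment also sticks nonspecifically. I would have given the receptor too much credit.

My other reading concerns S0859, a bicarbonate transport inhibitor that can also shut down neurons' inhibitory GABA-A receptors. Altered firing then looks like evidence about transport, and neither solvent controls nor washout exposes the mistake. Both reagents have a second effect that gets recorded under the name of the first.

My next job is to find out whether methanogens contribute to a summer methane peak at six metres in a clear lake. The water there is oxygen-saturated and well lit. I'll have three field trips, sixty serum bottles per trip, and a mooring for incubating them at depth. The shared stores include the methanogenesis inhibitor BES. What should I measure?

My instinct is control minus BES, but that would again define a process by one reagent's effect, and a difference cannot say which responders produced it. Methanogens are my intended target, like the antibody's receptor or the transporter. The remaining community corresponds to the sticky surface or the GABA-A receptors. If it produces more under treatment, I'll give my target too little credit, reversing the binding error.

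That is a real possibility. BES can drive up methane production in oxygenated lake water, sometimes many-fold without detectable methanogen activity. The evidence pointing to photosynthetic bacteria is only correlative. Matching rates could thus hide a fully inhibited source. Nor can I borrow the binding assay's remedy of subtracting the effect on target-free cells, since I have no matched methanogen-free water, and stimulation varies even within a lake.

On every trip, I'll filter unamended bottles at the start and end for methanogen mcrA and 16S rRNA genes and transcripts, and establish detection limits. Triplicate BES time courses can accompany these, labelled as net effects. I'll call methanogens minor only if those independent assays support it.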